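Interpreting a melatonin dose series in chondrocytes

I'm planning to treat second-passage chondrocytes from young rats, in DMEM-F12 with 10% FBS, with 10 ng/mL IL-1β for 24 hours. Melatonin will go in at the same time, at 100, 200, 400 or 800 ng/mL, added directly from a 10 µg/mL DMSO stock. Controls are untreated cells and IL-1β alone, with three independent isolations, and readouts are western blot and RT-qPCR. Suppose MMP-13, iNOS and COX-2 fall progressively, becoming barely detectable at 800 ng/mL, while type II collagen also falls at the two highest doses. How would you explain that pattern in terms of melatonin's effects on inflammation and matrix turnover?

You could not attribute that pattern to melatonin. The likeliest explanation, especially at the top two doses, is injury from the DMSO.

Reaching 100, 200, 400 and 800 ng/mL from a 10 µg/mL stock gives 1%, 2%, 4% and 8% DMSO. Melatonin itself peaks at only about 3.4 µM, which is unlikely to harm chondrocytes even alongside IL-1β. However, 4–8% DMSO for 24 hours is likely to disrupt transcription and protein synthesis and cause substantial cell death at the upper end. Even 1–2% can dampen inflammatory signalling. Solvent rises in step with melatonin, and neither control contains any, so their effects cannot be separated.

The collagen result fits this explanation. IL-1β suppresses type II collagen, so a protective treatment should preserve or restore it while lowering MMP-13, iNOS and COX-2. All four falling together suggests failing cells. Normalising to a housekeeping gene or protein will not correct that, and three isolations would simply reproduce it.

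Make a stock of at least 0.8 mg/mL, which dissolves readily in DMSO, and prepare dilutions so that every well receives the same 0.1% solvent. Include vehicle alone, IL-1β plus vehicle, and melatonin alone, and measure viability and cell number at 24 hours. If the three inflammatory markers then fall while viability holds and collagen is maintained or recovers, you will have evidence for an anti-inflammatory, matrix-sparing effect of melatonin.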